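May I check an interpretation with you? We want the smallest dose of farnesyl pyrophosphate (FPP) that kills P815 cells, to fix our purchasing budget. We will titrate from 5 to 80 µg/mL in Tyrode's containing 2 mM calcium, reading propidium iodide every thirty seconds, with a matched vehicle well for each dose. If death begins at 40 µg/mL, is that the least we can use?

Solvent toxicity is the usual objection, but your matched vehicle wells would expose it. I am more interested in the fact that a required cofactor is already present when the agent arrives. If the two can precipitate together, a titration measures what the target needs plus whatever is lost on the way.

FPP can do this in calcium buffers, so your 40 would probably include lipid that never reached a cell. It would be a valid threshold for that format, but could inflate your budget severalfold.

P815 cells respond at about 9–12 µg/mL if they receive FPP in calcium-free saline and get their calcium afterwards. Other differences between the buffers may contribute, so include a saline series with calcium present from the outset. For the main series, wash the cells twice in calcium-free PBS and move them into 0.9% NaCl with dye. Give 6, 9, 12, 18 or 30 µg/mL FPP, hold for ten minutes, and then start killing with 2 mM CaCl₂. Budget on the lowest dose that responds reproducibly with this sequence, probably 12–30 µg/mL.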